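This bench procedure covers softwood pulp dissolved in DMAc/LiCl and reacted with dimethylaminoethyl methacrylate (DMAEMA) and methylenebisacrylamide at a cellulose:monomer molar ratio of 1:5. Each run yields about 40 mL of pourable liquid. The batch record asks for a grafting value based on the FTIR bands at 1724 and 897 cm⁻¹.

1. Before adding any water, dilute fivefold with DMAc/LiCl and centrifuge at about 1,450 × g for 10 minutes. This settles crosslinked PDMAEMA particles, roughly 30 µm wide, which can inflate apparent grafting tenfold or more.
2. Filter the supernatant through a 10–16 µm frit to catch stragglers, because no wash removes them once cellulose solidifies around them.
3. Precipitate the filtrate in water, soak for five days with water changes to clear soluble residues, and vacuum-dry.
4. Record I(1724)/I(897) as a relative value only, because trapped chains may still contribute.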